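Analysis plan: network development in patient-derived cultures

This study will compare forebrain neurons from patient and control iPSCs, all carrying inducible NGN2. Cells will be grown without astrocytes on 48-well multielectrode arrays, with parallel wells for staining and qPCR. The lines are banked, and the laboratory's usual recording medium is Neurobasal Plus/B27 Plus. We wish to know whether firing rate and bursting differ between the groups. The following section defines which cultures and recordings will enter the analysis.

Only cultures kept out of Plus medium for their first seven days after replating will be eligible. Immediate exposure moves young NGN2 neurons toward a posterior identity, even when they have been patterned to forebrain. Such cells still fire, so accepting wells on activity alone would admit the wrong cell type. Retinoids in the supplement are suspected, but this is unproven.

Each batch will follow this schedule.

1. Patterning will precede induction, since medium alone cannot confer forebrain identity. Cells will receive 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2 for six days, in E6 for one day and then N2B27. XAV939 will not replace IWP2, because it lets neural crest form.
2. After confirming PAX6 and FOXG1 with little SOX10, we will wash and apply 2 µg/mL doxycycline for two days.
3. On day 0, we will spot 30,000 cells with dilute Matrigel onto PEI-coated electrodes. The medium will be standard Neurobasal with B27 without vitamin A, maturation additives, doxycycline, 10 µM Y-27632 and 500 nM RO4929097.
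4. On day 2, we will renew 70% of that medium.
5. On day 5, one hour of 1 µg/mL mitomycin C will precede a complete change to retinoid-free medium with 100 nM RO4929097.
6. On day 7, Plus will begin, with half changes every four to five days.

On day 14, we expect about 80% of cells to stain for FOXG1 and for TBR1, with low HOXA1 and PRPH. CUX1/2 and BRN2 will not count, because unpatterned NGN2 neurons express them too. As support for this schedule is limited, each line will also have marker-only wells given Plus immediately, after a week or never.

Firing should begin around day 17 and peak by about day 40. We will record through week seven to capture bursting, compare groups at matched ages while accounting for line and batch, and describe the neurons as telencephalic.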